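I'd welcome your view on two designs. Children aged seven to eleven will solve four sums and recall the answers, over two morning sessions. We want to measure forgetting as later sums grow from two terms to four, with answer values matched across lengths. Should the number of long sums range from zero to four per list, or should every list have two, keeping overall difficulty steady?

With a fixed quota, what follows an item tells you something about the item itself. Sorting by one property then sorts by another, and if both affect the score, their effects get mixed. Biochemists meet this when short peptides make proteasomes look unusually prone to splicing, probably because choosing short substrates also means choosing a larger share of readily spliced end pieces.

Under your quota, answers followed by two long sums always come from short sums. Those are the more memorable answers, so forgetting would look too small and could even seem reversed. Matching answer values won't prevent it.

Take the first design, and choose each length independently. Children recall the answer to a long sum worse even when position is balanced, despite its retention starting only after the calculation. That cost needs its own estimate. Fit a logistic model with a child intercept, categorical position, session, whether the answer's own sum was long, and the number of long sums after it. The last two terms give the cost and the forgetting respectively. Counterbalance orders across your two mornings, and inspect the estimates by position and session before pooling.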